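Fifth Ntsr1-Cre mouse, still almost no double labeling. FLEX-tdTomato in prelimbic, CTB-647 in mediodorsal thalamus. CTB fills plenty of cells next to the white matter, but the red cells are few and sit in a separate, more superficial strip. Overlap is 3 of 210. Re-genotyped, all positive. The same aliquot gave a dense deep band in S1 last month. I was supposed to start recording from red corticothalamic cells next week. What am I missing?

It's most likely the line. Ntsr1-Cre captures layer 6 corticothalamic cells well in sensory cortex, but in prelimbic it can instead label a sparse layer 5a population projecting to nucleus accumbens, which fits your red strip. Your S1 result vouches for the virus, and the CTB shows that the target cells are there. With 3 of 210 overlapping, I wouldn't treat the red cells as corticothalamic or inject a sixth mouse the same way.

The pattern varies between labs and can be mainly layer 6, so check yours. Stain spare sections for tdTomato, calbindin and Ctip2, and image both accumbens and thalamus. Red cells between the calbindin and Ctip2 bands, with dense accumbens axons, would support this explanation. Confirm your founder line too (GN220 or GN209), though whether that explains the variation is untested.

The other possibility is that the injections were too medial and missed layer 6. Check the tracks in your existing sections. If they end among the CTB cells, blame the line, and if they are all superficial, move about 0.2 mm laterally.

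To keep your recordings on schedule:

1. Inject 50 to 100 nl of red Retrobeads or 0.5% CTB-555 into mediodorsal thalamus this week. Wild types are fine.
2. Assuming you're patching, cut slices five to seven days later and target the tracer. Fix each thalamus to confirm placement.
3. Log each cell's distance from the pia and fill it with biocytin, since layers 5 and 6 both project there.

If you need an opsin for tagging in vivo, use AAVretro-Cre in the thalamus of wild types with a FLEX virus in prelimbic, allowing three to four weeks, though it can undersample layer 6. For that layer specifically, try Syt6-Cre or Foxp2-Cre, validated with the same CTB test.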